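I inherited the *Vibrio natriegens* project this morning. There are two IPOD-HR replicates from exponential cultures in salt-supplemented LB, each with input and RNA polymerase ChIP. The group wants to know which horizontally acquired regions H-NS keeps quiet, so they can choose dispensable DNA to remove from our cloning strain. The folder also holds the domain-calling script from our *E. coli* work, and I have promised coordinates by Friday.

That script finds only enrichment, but silencer-bound DNA can be depleted from the interphase. In *V. cholerae*, AT-rich H-NS regions often score negative, while positive domains are GC-richer and lean toward metabolism. I could hand over a convincing list of the wrong regions.

I'll run it, multiply the scores by −1, recompute thresholds and run it again, keeping both lists. Each trough must already appear in IPOD versus input, because polymerase subtraction can dig troughs at active genes. Our species' sign needs checking, so I'll compare both lists for AT content and mobile elements.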